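A control with an effect of its own can swallow the effect I want to measure. Today's reading was about fly larvae whose neurons are silenced with tetanus toxin. The inactive toxin given to controls can also weaken attraction to pheromones, possibly by indirect toxicity. Only larvae with neither version show how much attraction is lost altogether.

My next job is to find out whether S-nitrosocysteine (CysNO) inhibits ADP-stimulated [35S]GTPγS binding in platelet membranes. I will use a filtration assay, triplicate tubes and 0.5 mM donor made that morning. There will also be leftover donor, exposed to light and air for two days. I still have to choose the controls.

The leftovers appeal because they seem to be the treatment minus its active part. But removing one activity doesn't exclude others, and any that lower the signal will mask inhibition.

They would be my inactive toxin, and I could wrongly declare platelets insensitive. In rat brain sections, similarly aged CysNO almost abolishes receptor-stimulated binding, probably through decomposition products, although fresh donor enhances muscarinic responses. For platelets, that is grounds for suspicion only.

I'll run untreated, pH-matched vehicle, fresh and aged groups, each with and without ADP, making the donor immediately before use. The aged stock qualifies as a control only if it matches the first two. My evidence for specificity will be reversal by 1 mM dithiothreitol during labelling and agreement with other fresh donors, starting with S-nitrosoglutathione.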